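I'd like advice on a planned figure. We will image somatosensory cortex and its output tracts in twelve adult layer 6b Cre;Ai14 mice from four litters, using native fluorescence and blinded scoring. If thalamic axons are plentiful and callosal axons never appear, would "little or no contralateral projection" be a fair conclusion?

Reviewers usually query sample size, but twelve mice from four litters is ample. What matters is that all share one labeling strength, shown to work only on the easiest target. A harder target can give nothing until the input rises. The tagging enzyme UltraID, for example, can seem dead in primary T cells given the biotin pulse used for cell lines, yet works with a larger, longer dose.

Your callosal axons are the harder target, probably because they are fine and dispersed. Ai14 can miss them in every mouse, so your phrase could dismiss a real pathway.

Plentiful thalamic label doesn't measure your sensitivity elsewhere. Write "no labeled callosal axons were detected, which does not exclude a contralateral projection." Then trace unilaterally with AAV2-CAG-Flex-ArchT-GFP for three to four weeks. Start at 200 nL, but include large injections, since small somatosensory ones can miss the crossing. Search the matching area opposite as carefully as the callosum.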